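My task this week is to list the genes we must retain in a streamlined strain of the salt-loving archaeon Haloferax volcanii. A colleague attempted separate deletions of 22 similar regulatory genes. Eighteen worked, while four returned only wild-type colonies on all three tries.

Calling those four indispensable would outrun the evidence. With so many similar regulators, few may be individually necessary, so poor recombination could explain most of the failures, and it would have affected every try alike. Their status on my list is "undetermined".

To resolve each one, I will first check for a confirmed deletion in the literature. Failing that, I will supply a controllable copy, delete the native gene, and verify that switching the copy off removes the protein. Only if growth then ceases, while expressing controls grow, will I count it as essential.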